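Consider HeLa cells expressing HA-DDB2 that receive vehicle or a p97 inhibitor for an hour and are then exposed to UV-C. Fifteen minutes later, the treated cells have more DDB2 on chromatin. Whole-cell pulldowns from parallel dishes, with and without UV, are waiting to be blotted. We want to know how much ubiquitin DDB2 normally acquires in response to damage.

A hasty estimate would treat the inhibited sample as the fully preserved response, and could badly understate it.

Let C be conjugated DDB2, D unmodified DDB2 and U free ubiquitin. In a simplified model,

dC/dt = a·f(U)·D − r·C,

where UV raises a, f increases with U, and r describes removal. If formation stays roughly constant and C starts near zero, then C(t) ≤ a·f(U)·D·t, even with removal completely blocked.

Supply therefore sets a ceiling. Prior p97 or proteasome inhibition lowers r, but probably also drains U before UV arrives. The ceiling can then fall below the vehicle signal. Chromatin binding counts modified and unmodified molecules alike, so it can rise while C falls.

It follows that the normal response must come from uninhibited cells, harvested early with denaturation and nuclease. Compute R = ubiquitin/recovered DDB2, and report R divided by R for unirradiated vehicle.

Reports conflict, and this model does not prove depletion. Check by comparing induction in your two treatments and probing XPC conjugates and free ubiquitin.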